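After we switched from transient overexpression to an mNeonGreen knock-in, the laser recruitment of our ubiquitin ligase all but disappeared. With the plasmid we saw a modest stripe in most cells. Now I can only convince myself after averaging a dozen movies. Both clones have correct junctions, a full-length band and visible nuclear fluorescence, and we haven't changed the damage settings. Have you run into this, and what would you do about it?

This is a common result of moving to endogenous tagging, and most likely the recruitment is real but near your detection limit. A stripe that was modest with abundant protein can vanish into noise with far fewer photons, and its reappearance on averaging fits that. The next possibility is that overexpression exaggerated recruitment, for instance by supplying free ligase that is normally tied up in complexes. Less likely, the tag impairs function, particularly if its position or linker differs from the plasmid's.

To separate these, compare the background-subtracted ratio of stripe to nucleoplasm in your old and new movies, placing the region from the laser coordinates. Similar ratios with more noise mean a detection problem. A lower ratio in the knock-in, especially if the dimmest transfected cells also recruited poorly, points to expression level. If the fusions differ, express the exact knock-in version from a plasmid, and move the tag if it fails to recruit.

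For the next session, spend your light on fewer, better frames. Try 2x2 binning, two to four times the exposure and a frame every 5 to 10 seconds around the expected peak, with five baseline frames. Use phenol red-free medium and, on a point scanner, open the pinhole to about 2 Airy units. Include untagged parental cells, since laser-induced autofluorescence can pass for a faint stripe. The laser can also bleach your tag along the line and mask early recruitment, so look for an initial dip.

Then try a short power series with sensitisation, using 10 µM BrdU for 24 hours if your laser is 355 or 405 nm. Check γH2AX afterwards, because unchanged settings don't guarantee unchanged output.

If it remains marginal, pre-extract with cold CSK and 0.5% Triton for 2 to 5 minutes, fix at the peak and stain for the tag or ligase. A small enrichment that holds in both clones, across 20 to 30 cells on each of three days, is a perfectly reportable result.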